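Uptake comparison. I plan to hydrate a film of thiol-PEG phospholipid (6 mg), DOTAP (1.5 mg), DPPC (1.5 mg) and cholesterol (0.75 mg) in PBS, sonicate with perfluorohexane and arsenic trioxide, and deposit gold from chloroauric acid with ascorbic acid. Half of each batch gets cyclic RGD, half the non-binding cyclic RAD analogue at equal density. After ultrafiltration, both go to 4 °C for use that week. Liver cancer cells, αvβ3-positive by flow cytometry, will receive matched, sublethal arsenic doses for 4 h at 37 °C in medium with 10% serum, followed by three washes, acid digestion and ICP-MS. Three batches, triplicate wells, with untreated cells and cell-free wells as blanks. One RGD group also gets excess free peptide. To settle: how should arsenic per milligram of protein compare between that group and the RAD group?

Excess free peptide should occupy αvβ3 and remove the advantage that RGD gives the particles. What remains is nonspecific adhesion and endocytosis, plus entry of any leaked arsenic, and these are the same routes available to the RAD group.

Could aggregation or breakdown during storage or in warm serum upset the comparison? It would have to affect the two preparations differently. They come from the same batch, carry equal densities of peptides that differ by one methyl group and have the same charge, and share their storage and incubation conditions. Any change in size, surface charge or leakage should therefore move both readings together. The blanks account for background arsenic and material stuck to plastic, while sublethal dosing keeps the protein normalisation meaningful.

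Arsenic per milligram of protein should be about the same in the blocked RGD group as in the RAD group, perhaps slightly higher if competition against the multivalent particles is incomplete. Both should lie above the untreated cells and below the unblocked RGD group.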